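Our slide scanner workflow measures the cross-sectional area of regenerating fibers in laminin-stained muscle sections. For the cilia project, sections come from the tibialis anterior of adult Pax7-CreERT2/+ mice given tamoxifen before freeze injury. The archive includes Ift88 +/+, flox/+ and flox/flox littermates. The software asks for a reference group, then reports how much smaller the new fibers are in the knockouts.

1. Assign only +/+ mice to the reference group. Removing one Ift88 allele from adult muscle stem cells can compromise ciliation and repair, so including flox/+ sections can make knockouts look less affected.
2. Label flox/+ mice as partial loss, and keep that label even without a significant difference, because small groups can conceal real deficits.
3. Average fiber area per mouse, then calculate (reference − heterozygote)/(reference − knockout) from the group means. This gives the heterozygotes' share of the full deficit, which needs checking because the supporting evidence is limited.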